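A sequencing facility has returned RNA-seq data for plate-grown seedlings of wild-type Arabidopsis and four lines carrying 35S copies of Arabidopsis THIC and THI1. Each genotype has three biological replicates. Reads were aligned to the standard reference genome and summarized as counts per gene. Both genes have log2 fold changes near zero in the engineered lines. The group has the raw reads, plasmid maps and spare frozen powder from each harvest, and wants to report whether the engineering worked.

A hasty report would call the constructs inactive, although these seedlings could contain a more than tenfold excess of free thiamin.

The error follows from how reads are counted. A coding-region read aligns to the same locus whichever copy produced it. After normalization, approximately,

gene count = native reads + transgene reads.

Let f be the fraction of native expression remaining, and t the transgene contribution relative to the wild-type count. Then

log2 fold change = log2(f + t).

Zero fits f = 1 and t = 0, but equally fits f = 0.2 and t = 0.8. A fall in f is plausible because thiamin pyrophosphate (TPP) represses THIC through its riboswitch. THI1 has no such element, yet appears to decline as well. The terms therefore need separate measurements.

1. Use the plasmid maps to add both transgene transcripts to the reference. Count reads in transcribed regions unique to each, and verify that wild type gives no signal. If coverage is poor or the cassettes share untranslated regions, use RT-qPCR across each coding-to-vector junction.
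2. Express totals relative to wild type, and transgene signals relative to a weak, confirmed overexpressor. These ratios have different denominators and cannot be subtracted.
3. Estimate f from untranslated regions present only in the native genes. This check matters because compensation has been inferred from limited seedling evidence.
4. Confirm that harvests shared a time of day, then extract the matching powder. Measure thiamin, thiamin monophosphate (TMP), TPP and the precursors HMP and HET by LC–MS/MS, treating half of each extract with phosphatase. Treated minus untreated values give the phosphorylated pools.
5. Check that untreated thiamin + TMP + TPP, in moles, equals thiamin after treatment. Report this total B1 separately from free thiamin, since TPP dominates the normal pool and the total may change little.

Keep all four lines meanwhile. Transgene reads establish expression, and vitamer measurements establish enrichment. Absent transgene RNA together with wild-type metabolites points to silencing.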